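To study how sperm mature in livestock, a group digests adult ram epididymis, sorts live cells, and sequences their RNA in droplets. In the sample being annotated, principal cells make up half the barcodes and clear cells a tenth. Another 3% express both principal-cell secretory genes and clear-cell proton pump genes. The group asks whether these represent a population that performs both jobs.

Principal and clear cells share tight junctions, so some may enter droplets still joined, even after sorting. Loading-based doublet rates omit this route.

Let d be the fraction of barcodes holding pairs, and approximate each partner's probability by its cluster fraction, fA or fB. A mixed pair can be drawn in two orders, giving fAB ≈ 2 × d × fA × fB. Thus d ≈ 0.03 / (2 × 0.5 × 0.1) = 30%. That is plausible for dissociated epithelium, although preferential pairing makes the formula overshoot.

Pairing also predicts expression. Two cells pool their transcripts, so UMI and gene counts should exceed both parents', with no new markers. Assuming similar contributions, the profile should resemble the average of the parents' mean normalized profiles. Compute that average within each sample, and look for a correlation with the cluster's mean of at least 0.99, above either parent's. Finally, DoubletFinder calls should concentrate there, using a 20% expected rate, pN = 0.25, and a swept pK.

After ruling out proliferation, remove the cluster as putative doublets if all four predictions hold. The thresholds are provisional, and tissue staining can check for genuine dual-program cells.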